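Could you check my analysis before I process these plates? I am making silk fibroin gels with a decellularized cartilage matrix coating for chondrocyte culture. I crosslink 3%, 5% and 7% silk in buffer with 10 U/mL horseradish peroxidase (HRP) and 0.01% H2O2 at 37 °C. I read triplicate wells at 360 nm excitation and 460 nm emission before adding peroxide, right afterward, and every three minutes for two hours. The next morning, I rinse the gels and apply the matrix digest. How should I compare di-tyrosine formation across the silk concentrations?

Subtract each well's starting fluorescence and compare the resulting curves.

That approach needs more care when digested extracellular matrix is in the well during the reaction. Its background can fall for about ten minutes after it meets HRP and peroxide, so the starting value overstates the background that remains. Your matrix goes on the morning after the last reading and cannot have affected these traces. You can proceed as usual.

1. Plot the raw readings for every well. Look for abrupt jumps that suggest bubbles or pipetting errors, and confirm that the brightest wells stayed within the detector's range.
2. Choose the baseline, F(0). Use the reading taken before peroxide if the added volume was negligible. If it diluted the sample appreciably, use the one taken right afterward. Apply the same rule throughout.
3. Calculate S(t) = F(t) − F(0) for each well. Using the well's own baseline accounts for the different starting fluorescence of the three silk concentrations.
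4. Average the triplicates at each time and plot the means with standard deviations. Wells filled from one solution show technical variation only, so use independent silk preparations if you want a general claim.
5. Compare the plateau heights and the times taken to reach half of each plateau. If a curve is still climbing at two hours, report its value as the two-hour gain. Compare intensities across plates only if the reader settings matched.
6. Confirm gelation separately, for example by inverting a tube of the same mixture or by rheometry. A fluorescence gain is consistent with di-tyrosine formation but does not establish that a stable network has formed.

In your methods, state which reading served as the baseline and that the coating followed the fluorescence measurements. The readings you already have are sufficient for this comparison.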